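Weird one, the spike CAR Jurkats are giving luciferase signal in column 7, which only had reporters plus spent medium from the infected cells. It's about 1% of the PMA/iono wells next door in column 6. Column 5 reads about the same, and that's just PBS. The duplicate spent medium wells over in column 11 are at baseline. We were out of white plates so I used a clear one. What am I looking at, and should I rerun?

You're almost certainly seeing light from the PMA/ionomycin wells leaking through the clear plate. PBS can't produce luciferase signal, yet columns 5 and 7 read alike on either side of your brightest wells, and the same spent medium is at baseline in column 11. Around 1% is quite plausible for crosstalk in clear plastic.

You needn't rerun just to show that spent medium doesn't activate the reporters. Use column 11 and note why you excluded column 7. I would rerun if you need publication numbers or have weak responses next to bright wells, since subtracting the spillover is only approximate.

For that run, use a solid white plate, or a solid black one if you can spare some signal. You can also culture in clear plates and transfer the lysate for reading. Put PMA/ionomycin at one edge with an empty column beside it, because even white plates leak a little.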